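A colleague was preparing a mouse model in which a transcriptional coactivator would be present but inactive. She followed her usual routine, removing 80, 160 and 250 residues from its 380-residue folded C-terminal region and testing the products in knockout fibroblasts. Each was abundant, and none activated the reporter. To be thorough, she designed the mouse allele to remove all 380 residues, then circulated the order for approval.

A protein carrying part of a folded region can be less active than one lacking it altogether, because the leftover piece may misfold or obstruct the rest even at normal abundance. Her three failures could share that cause, so the larger deletion might produce a mouse with a working coactivator. The frequency of such recovery is not established. Before ordering, she should assay the exact planned deletion and two neighboring endpoints beside wild-type and null controls. Any reproducible activity above null disqualifies that design. Inactivity in fibroblasts would still need confirming in the animal.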